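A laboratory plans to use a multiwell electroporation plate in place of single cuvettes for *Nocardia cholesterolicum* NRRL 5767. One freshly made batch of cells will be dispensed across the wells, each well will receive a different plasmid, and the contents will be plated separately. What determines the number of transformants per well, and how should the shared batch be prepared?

For any well, the expected count is:

colonies = cells loaded × fraction surviving × fraction of survivors that establish the plasmid × fraction plated.

Preparation can affect the first three terms. Since every well draws on one batch, a poor preparation lowers all the counts together, and comparing wells cannot reveal the loss. Chilling everything would therefore look consistent while leaving most plates nearly bare.

For this strain, ice-cold preparation gives very few transformants and room-temperature washing gives many more, though no head-to-head test has isolated temperature from other differences. The count is a product, so it cannot identify which term changed. Reduced clumping and altered uptake or survival remain candidate explanations.

It follows that the preparation must be settled before the cells are dispensed. Wash three times with deionized water and once with 10% glycerol, all at room temperature. Resuspend in 0.75 mL of 10% glycerol per 100 mL of culture, set on ice, and load and pulse immediately. Reserve a well without DNA, and assess the batch by colonies confirmed with PCR.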